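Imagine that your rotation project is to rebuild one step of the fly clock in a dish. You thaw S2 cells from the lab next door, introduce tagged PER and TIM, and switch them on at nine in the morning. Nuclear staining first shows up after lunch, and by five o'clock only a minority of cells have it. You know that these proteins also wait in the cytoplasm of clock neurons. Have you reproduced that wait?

Most of us would measure the lag and call it the timer. But a queue also produces a wait. Importin α1 brings in TIM, with PER as its passenger, and certain sublines apparently make too little to keep up. Giving flies extra does not shift their period, so your queue may belong only to the dish.

How do you find out? Blot for importin α1 and, above all, split your transfection. Both halves get inducible PER and TIM. One gets constitutive importin α1, and the other gets empty vector. Use the whole protein, since removing the importin-β-binding domain makes it grip TIM harder but import poorly.

Two days on, apply 37°C for half an hour. Fix every hour from zero through four, then at six and eight. Count at least a hundred cells per condition blind, tallying uniform and nuclear cells separately.

If entry comes sooner, say that import capacity contributes to the lag. The evidence here is limited, and even efficient cells can wait hours. A timer remains possible, and you must look for it in pacemaker neurons.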